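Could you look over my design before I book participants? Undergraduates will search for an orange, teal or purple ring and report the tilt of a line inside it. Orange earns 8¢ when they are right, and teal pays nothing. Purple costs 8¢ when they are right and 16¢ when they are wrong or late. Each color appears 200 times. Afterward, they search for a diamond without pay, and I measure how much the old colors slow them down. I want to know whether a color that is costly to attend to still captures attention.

Change the payoffs first. For each color, calculate incentive = expected payoff if correct − expected payoff if missed. Purple gives −8 − (−16) = +8¢, exactly what orange gives. Finding purple saves money, so any capture could be ordinary reward learning.

1. Put the loss on correct responses, and score errors and timeouts as zero for every color. A correct loss response yields −10¢ on 80% of trials and +10¢ on 20%. Reverse those odds for gain, and pay nothing for neutral. The incentives become −6¢, +6¢ and zero.

2. Use a $10 starting balance, 600 trials, an 800 ms deadline and counterbalanced colors. Say only that money can be won or lost. Although skipping loss targets is now the best strategy, people largely keep responding. Pilot the deadline, checking accuracy and timeouts by color and block.

3. Replace the fixed 200 presentations. Always show the color with the fewest correct responses so far, breaking ties randomly. Otherwise, weak loss capture could simply reflect less practice. Expect about a fifth more loss trials than gain trials, and net winnings near zero.

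4. In the diamond test, include gain, loss, neutral and no-trained-color conditions. Use trained neutral as the baseline, because former targets can capture attention without any payoff. Confirm gain capture, compare gain directly with loss, and compute a Bayes factor for loss against neutral. The effects are small, so treat 45 participants as marginal.

5. Finally, ask people why they won or lost money. Count any mention of color as awareness, and test its interaction with distractor condition. Spotting purple and deliberately withholding predicts loss capture, especially in aware people. Finding neither capture nor an interaction weakens that account without eliminating it.

The reinforcement explanation remains an inference, which you could check by randomizing people to both schedules. A null result would apply to small monetary losses and would leave suppression unresolved.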